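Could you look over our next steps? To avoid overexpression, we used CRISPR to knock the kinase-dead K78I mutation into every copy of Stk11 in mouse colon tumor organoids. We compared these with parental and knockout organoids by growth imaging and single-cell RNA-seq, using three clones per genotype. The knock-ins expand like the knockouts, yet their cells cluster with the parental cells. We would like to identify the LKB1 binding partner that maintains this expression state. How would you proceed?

Before looking for a partner, make a D194A knock-in. K78I reportedly retains around a tenth of normal activity, and placing it at the native locus does not make it inactive. A response that needs little phosphorylation can survive while a more demanding one fails. This is how K78I can look null for tumor growth yet support nearly normal transcription and even anti-PD-1 sensitivity. D194A removes the magnesium-binding aspartate and is inactive.

1. Derive several homozygous D194A clones. Culture them beside your three existing genotypes, and confirm that both mutants have parental LKB1 protein levels.

2. Blot for phospho-SIK or phospho-AMPK, taking the knockout as background. Include parental lysate diluted into knockout lysate to show that you can see less than 10% of the normal signal. Residual activity may vary with substrate and expression, so you need your own measurement.

3. Calculate (mutant − knockout)/(parental − knockout) separately for growth and transcription. For the latter, pool counts by clone and use normalized log expression of genes that clearly differ between parental and knockout. Responses can saturate, so a score near one does not imply a fully active enzyme.

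4. Interpret the mutants as a pair. If K78I preserves a function and D194A loses it, low activity probably suffices. If both lose it, more activity is probably needed. If both preserve it, you have support for kinase independence.

5. Wherever a mutant fails, check its localization and binding to STRAD and MO25, since a damaged protein could also lose scaffolding. Rescue of the knockout with a constitutively active substrate would strengthen a catalytic explanation.

I expect D194A to resemble the knockout transcriptionally, and I would start the partner search only if it preserves the parental state. For now, report K78I as a hypomorph whose split phenotype is consistent with different activity thresholds, which you have not titrated.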